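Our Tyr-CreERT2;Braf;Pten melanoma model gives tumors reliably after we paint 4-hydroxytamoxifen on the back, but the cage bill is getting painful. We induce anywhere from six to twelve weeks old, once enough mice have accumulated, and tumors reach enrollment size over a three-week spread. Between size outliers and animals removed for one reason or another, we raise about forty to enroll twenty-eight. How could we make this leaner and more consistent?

I'd start by replacing the accumulating pool with scheduled breeding and a fixed induction age. Set up matings together, and induce each batch at six to seven weeks. That removes up to six weeks of housing and probably some variability, because back skin is usually resting at about seven weeks, while hair cycling becomes patchier in older mice. If one batch can't fill a study, run two or three blocks with every treatment arm represented in each.

Next, standardize the painting, since spreading solution produces broad or multiple tumors. Clip a day or two ahead, avoid nicked or dark, actively growing skin, and pipette a fixed dose onto one marked spot. A common starting point is 1 to 2 microliters of 5 mM 4-hydroxytamoxifen in ethanol, though I'd pilot any change from your working dose. Use fully dissolved, light-protected, single-use aliquots, and let the spot dry under brief anesthesia so cagemates can't spread it.

Some spread will remain, so enroll each mouse as it reaches a set size, such as 50 to 100 cubic millimeters. Measure three times a week, randomize within sex, and count that as day zero. This should recover many of your size outliers.

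Before cutting numbers, tally why the twelve were lost in each recent cohort, alongside induction age and operator. Size exclusions point to painting or enrollment timing. Tumors away from the painted site suggest this model's familiar Cre leak, which earlier induction helps, while fight wounds call for keeping males with their littermates. Enrolling 70% isn't unusual, but raising 33 or 34 is a reasonable goal.

Look at the breeding cages too. Keeping both parents homozygous for floxed Pten reduces unusable pups, genotyping before weaning saves cages, and replacing breeders early limits losses to spontaneous tumors.

If it's still too expensive, move routine drug screening to YUMM1.7 grafts in C57BL/6 mice, and save the induced model for questions that need tumors arising in native skin.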